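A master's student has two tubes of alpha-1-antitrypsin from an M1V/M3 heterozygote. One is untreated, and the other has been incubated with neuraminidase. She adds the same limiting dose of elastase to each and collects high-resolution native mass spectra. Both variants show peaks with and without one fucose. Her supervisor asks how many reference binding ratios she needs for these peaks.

**Question 1. What should she calculate?**

She should first separate M3 from M1V, which is 14 Da heavier, and confirm full desialylation of the treated tube. Within each variant and tube, she finds R = complex/free intensity for otherwise identical forms 146 Da apart. She then obtains F = R(fucosylated)/R(unfucosylated) from a minimum of three independent experiments.

**Question 2. Neuraminidase does not cleave fucose, so why can she not reuse the untreated M1V references?**

The enzyme removes what the fucose seems to act through. Core fucose is thought to reposition sialylated arms near the reactive center loop, though this remains an inference. Without sialic acid, the M1V advantage vanishes, and the old references would overpredict the fucosylated form's relative binding.

**Question 3. Which pairs can share a reference?**

A pair can share one when F and its uncertainty fit within her tolerance around one. She should expect this for desialylated M1V and for M3, which has no advantage to begin with. Untreated M1V needs two. This is why a digestion must be tested as a functional change for each variant.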